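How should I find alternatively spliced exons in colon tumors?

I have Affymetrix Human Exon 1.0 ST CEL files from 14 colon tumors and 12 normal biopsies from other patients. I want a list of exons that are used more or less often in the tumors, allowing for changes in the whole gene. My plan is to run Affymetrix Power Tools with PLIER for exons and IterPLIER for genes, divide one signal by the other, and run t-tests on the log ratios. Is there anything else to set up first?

Change the summarization to RMA at both levels. Your log ratio removes expression only if the exon and gene estimates respond equally to it. IterPLIER gene changes tend to exceed PLIER exon changes, probably because IterPLIER favors bright probesets. An ordinary exon then seems to lag behind its gene, so it looks skipped when the gene goes up and included when the gene goes down. Expression filters and stricter p-values will not cure this.

1. Run `apt-probeset-summarize -a rma` twice with your library and CEL files. Supply core probesets with `-s` for exons, and core meta-probesets with `-m` for genes. The output is already log2, so add no offset or transformation.
2. Add `-a dabg` to the exon run, supplying the antigenomic background probes. An exon is present in a group if p < 0.05 in at least half of that group's samples.
3. Keep uniquely hybridizing exons present in either group, in genes with at least half their exons present in each group. Consider dropping genes below your median expression.
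4. Subtract gene signal from exon signal in every sample, and test these values between tumors and normals. The effect size is the splicing index, SI = ΔE − ΔG, where ΔE and ΔG are the tumor-minus-normal differences for exon and gene. Negative values suggest skipping in tumors.
5. Plot SI against ΔG. The correlation should be near zero.
6. Count significant skipped and included exons separately for up-regulated and down-regulated genes. Splits between about 30:70 and 70:30 are ordinary. A split near 90:10 that reverses with the gene's direction suggests a summarization artifact.

RMA avoids this bias, but it has not been shown to identify individual events more accurately. Confirm the exons you care about by RT-PCR.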